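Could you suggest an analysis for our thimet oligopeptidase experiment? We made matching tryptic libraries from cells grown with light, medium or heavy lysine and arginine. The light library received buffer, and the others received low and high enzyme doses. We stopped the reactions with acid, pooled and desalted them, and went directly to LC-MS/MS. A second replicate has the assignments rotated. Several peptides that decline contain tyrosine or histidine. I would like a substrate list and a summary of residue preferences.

You can use the ordinary ratio analysis and keep those peptides. Tyr, His and Cys become a concern when samples are labeled with separate TMAB-NHS preparations, whose impurities can iodinate or cyanylate them unevenly. Your labels were incorporated during cell growth, so the peptides never met those reagents. Excluding them would discard much of your library for no benefit.

Search with your lysine and arginine labels and usual modifications, allowing nontryptic ends to capture products. Confirm identifications from their charges and fragments, and make the routine checks of label incorporation and mixing.

For each intact peptide, calculate cleavage as 1 − enzyme intensity / buffer intensity. At the high dose, at least 60% is a reasonable cutoff for good substrates, with 20–60% counting as weak. Require the loss to follow dose in both replicates. Examine products separately, remembering that fragments without lysine or arginine carry no channel label.

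Then compare residue frequencies between substrates and uncleaved peptides, treating Tyr, His and Cys like any other residue.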